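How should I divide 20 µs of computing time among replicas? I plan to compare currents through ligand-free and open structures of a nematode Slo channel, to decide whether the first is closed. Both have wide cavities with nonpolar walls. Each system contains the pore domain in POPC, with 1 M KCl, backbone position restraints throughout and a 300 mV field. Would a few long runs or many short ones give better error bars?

**Best answer:** Before dividing the time, look at what every replica would share: a shape imposed from outside, in a test whose result may hinge on a change of shape. Repetition averages out chance, but a motion excluded from one run is excluded from all of them. They can agree closely and all be wrong.

Here the excluded motion is the inner helices approaching each other and turning nonpolar side chains toward the axis. In calcium-free BK, that small adjustment drives out water and cuts the current roughly tenfold. With the backbone restrained, the pore conducts like the open state, even though its side chains are free. Your relative of BK may not behave identically, but you risk measuring two similar currents very precisely and wrongly declaring both structures open.

Spend the allocation on unrestrained production. For each structure, allow about 50 ns restrained to fill the cavity, then at least 200 ns with no protein position restraints and no voltage. Extend that until water counts, opposing helix distances and side-chain orientations stop drifting. Follow with seven unrestrained 1 µs replicas each at 300 mV.

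That uses about 14.5 µs. Keep the rest for extending and repeating the release, to confirm that any compaction is small, recurs, preserves the tetramer and doesn't appear in the open pore. Then compare water counts as well as currents, and require both to be well below the open values before calling the relaxed state non-conducting.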